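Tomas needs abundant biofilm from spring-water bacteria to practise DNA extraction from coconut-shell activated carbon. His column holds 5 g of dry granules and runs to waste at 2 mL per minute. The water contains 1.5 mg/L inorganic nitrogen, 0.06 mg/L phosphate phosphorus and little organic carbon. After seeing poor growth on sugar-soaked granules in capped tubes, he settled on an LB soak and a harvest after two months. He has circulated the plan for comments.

The tubes cannot tell Tomas whether sugar will work in his column. Their nitrogen and phosphorus were limited to one filling, whereas flow keeps bringing more to a sugar that remains adsorbed. Under those conditions sucrose can yield several times more attached cells than LB. He should revise the plan as follows.

1. Calculate supply as concentration × flow × time ÷ dry carbon mass. Eight days deliver about 23 L, or 4.6 L per gram, containing 6.9 mg nitrogen and 0.28 mg phosphorus.

2. Compare this with demand. At a molar C:N:P ratio of 100:10:1, 10 mg substrate carbon needs about 1.2 mg nitrogen and 0.26 mg phosphorus. This assumes complete consumption and probably overstates the need, so his supply looks adequate. A large shortfall would call for faster flow.

3. Shake the 5 g in 250 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Acetate binds poorly, and about half of a glucose load may wash off, so neither is a good substitute.

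4. Confirm uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg per gram.

5. Rinse briefly, pack, and pass the spring water through once, letting it supply both bacteria and minerals. Run an unloaded column alongside.

6. Harvest around day eight. The date is approximate, but waiting two months would probably forfeit the benefit.

7. Sonicate granules from both columns identically, count cells by flow cytometry, and report them per dry gram. One sonication may release fewer than half the cells.

He should expect a low-diversity community, generally with fewer cells than a mature filter. The approach rests on one groundwater and may not hold with recirculation or almost no nitrogen or phosphorus. A small flowing LB column would check the ranking for his spring.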